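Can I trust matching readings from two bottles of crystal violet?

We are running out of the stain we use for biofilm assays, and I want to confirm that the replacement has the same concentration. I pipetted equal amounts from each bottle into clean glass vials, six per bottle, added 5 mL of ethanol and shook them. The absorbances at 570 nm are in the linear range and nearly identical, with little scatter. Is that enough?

Go ahead and compare the readings as they are. Subtract the ethanol blank, calculate the ratio of new to old, and accept the concentration if its confidence interval falls within your lab's tolerance.

Agreement becomes suspect when ethanol has to pull stain out of biofilms, because differently treated films can retain different shares. Then you would extract the same vials again with 10% acetic acid and measure that too. Your dye went straight into solution in clean vials, with no attached layer to hold it, so an acid step would add nothing.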